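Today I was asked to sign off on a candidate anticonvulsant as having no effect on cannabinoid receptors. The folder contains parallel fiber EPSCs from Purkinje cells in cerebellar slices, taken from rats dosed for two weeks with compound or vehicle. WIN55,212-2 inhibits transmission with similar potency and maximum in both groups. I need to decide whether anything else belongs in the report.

I can't sign yet. An agonist as efficacious as WIN can keep its entire curve, EC50 included, while CB1 barely responds to endocannabinoids. I need curves for the natural ligand, 2-AG, and for THC, whose partial agonism leaves few receptors to spare. I'll stimulate at 0.1 Hz, compute 100 × (1 − drug EPSC/baseline EPSC), and compare potency and maximum between groups. If both agonists weaken, I'll report impaired CB1 function. This reasoning rests on limited culture work, and labs disagree, so I'll run WIN alongside to check it in our slices.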